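Gating on CD45 is meant to clear white cells from a blood sample so that tumour cells can be counted. Some tumour cells carry CD45 themselves, probably obtained from white-cell vesicles. They are classed as white cells and discarded, leaving the tumour count too low.

Mapping the protein MPP8 is meant to locate the silencing complex HUSH on chromosomes. Because MPP8 also binds independently, its signal can grow while HUSH declines. Both methods assume that a marker has only one bearer.

**Worked case**

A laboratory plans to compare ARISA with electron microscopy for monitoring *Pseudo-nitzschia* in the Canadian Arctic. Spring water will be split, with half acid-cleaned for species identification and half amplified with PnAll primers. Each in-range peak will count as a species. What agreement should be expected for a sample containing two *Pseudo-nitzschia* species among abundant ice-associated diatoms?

One of these methods assigns identity by a single feature, and so will absorb any unexamined population that shares it. The primer site corresponds to CD45 or MPP8, and neighbouring diatoms to the additional bearers. Unlike the blood gate, PCR keeps what it marks. ARISA should therefore tend to report extra species, which could be mistaken for superior sensitivity.

The identity of the extra bearer has to be learned by sequencing. PnAll amplifies *Fragilariopsis oceanica*, common in these cold seas, at 190 bp. Its presence would turn two species into three, and if it gave half the signal, both true proportions would be halved. Before comparing methods, calibrate sizes and label each peak as confirmed target, non-target or unassigned. Calculate richness and the denominator from the first class alone. Sequence unassigned peaks before crediting them as species that microscopy missed, since they may represent other polar genera.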